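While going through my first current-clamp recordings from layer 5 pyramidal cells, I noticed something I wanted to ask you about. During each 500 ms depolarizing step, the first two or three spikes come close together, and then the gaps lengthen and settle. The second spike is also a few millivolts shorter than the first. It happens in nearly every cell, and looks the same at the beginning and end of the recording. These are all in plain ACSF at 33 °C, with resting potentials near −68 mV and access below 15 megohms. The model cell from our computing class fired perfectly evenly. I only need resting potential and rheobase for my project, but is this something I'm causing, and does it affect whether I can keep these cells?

You aren't causing it, and you can keep these cells. The lengthening gaps are spike frequency adaptation, which is normal in layer 5 pyramidal neurons. Slow potassium currents, including calcium-activated currents and the M-current, build up during the step and delay later spikes. The second spike is shorter because some sodium channels haven't recovered from inactivation after the first. Your class model probably lacked those slow currents.

Your resting potentials, access and stable firing pattern all suggest healthy recordings. Adaptation develops after the first spike, so it won't compromise either measurement. To keep those consistent:

1. Measure resting potential with no holding current at a fixed time soon after break-in, before much dialysis. State whether you corrected for the liquid junction potential, typically around 15 mV with potassium gluconate.
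2. Find rheobase with coarse steps, then narrow it down in 10 pA increments, leaving about five seconds between sweeps. Keep the 500 ms duration, since rheobase depends on step length.
3. Set exclusion criteria now, such as access above 25 megohms or changing by more than 20%, resting potential drifting more than 5 mV, or a first spike that fails to overshoot zero.

Make a note of any cells that fire a tight burst right at rheobase, because they may be the intrinsically bursting subtype, which could explain some spread in your values.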